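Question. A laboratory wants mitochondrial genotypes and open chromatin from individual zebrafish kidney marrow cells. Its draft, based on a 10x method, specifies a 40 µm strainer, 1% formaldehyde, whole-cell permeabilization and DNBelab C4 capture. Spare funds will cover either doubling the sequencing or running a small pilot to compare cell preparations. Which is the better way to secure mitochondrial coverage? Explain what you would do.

Model answer. The draft joins one system's sample treatment to another's amplification. When a treatment chemically alters the template, success with one set of enzymes and conditions does not guarantee success with another. Further sequencing cannot reveal molecules that never entered the library.

The alteration here is protein–DNA crosslinking, suspected, though not shown, to block the polymerase after C4 encapsulation. Formaldehyde-fixed mammalian cell lines yield only about 15% mitochondrial fragments on C4. If fish cells behave similarly, the laboratory could pay double and still leave many cells ungenotyped.

The pilot is the better purchase, and it should test the fixative. In those lines, cold absolute methanol gives roughly four times the mitochondrial share on C4 and stronger transcription start site enrichment. The benefit in zebrafish needs checking.

Divide one suspension, treating half as drafted and half with 1 mL of precooled methanol for 10 minutes on ice. Wash in cold PBS, permeabilize both with 0.1% NP-40, and sequence equally. Adopt methanol if both measures favour it, and budget reads from its measured yield.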